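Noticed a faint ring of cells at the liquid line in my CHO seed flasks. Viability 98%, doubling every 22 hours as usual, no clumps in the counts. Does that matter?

No, a faint ring is normal in shaken CHO cultures. The swirling medium leaves a few cells and some protein at its highest point, where they stick and dry. With 98% viability, your usual 22-hour doubling time and no clumps, the culture is healthy, and you can keep passaging it or use it to inoculate as planned.

At the next passage, pipette from the suspension and leave the ring behind. Avoid scraping or rinsing it back in, since it is largely dead cells and debris that can seed clumps. If you normally passage in the same flask, take a fresh one when the deposit builds up.

It only deserves attention if it gets thicker from passage to passage, sheds flakes, or comes with clumping, slower growth or viability drifting below about 95%. Should that happen, check these in order:

1. Confirm the fill volume and shaker speed, since splashing strands more cells on the wall. A fill of 20 to 30% at about 120 to 130 rpm on a 19 to 25 mm orbit is typical, and a larger orbit needs a lower speed.
2. Make sure the seeds aren't overgrowing, because DNA from dying cells makes the rest sticky. Splitting every three to four days, while growth is still exponential, usually prevents this.
3. Look for a recent change of flask or medium lot. Baffled flasks foam more and leave heavier rings, so compare with a plain flask or the previous lot for a passage or two.

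For now, keep your settings as they are. A quick photo on passage day will give you a useful baseline if you ever wonder whether the ring has grown.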